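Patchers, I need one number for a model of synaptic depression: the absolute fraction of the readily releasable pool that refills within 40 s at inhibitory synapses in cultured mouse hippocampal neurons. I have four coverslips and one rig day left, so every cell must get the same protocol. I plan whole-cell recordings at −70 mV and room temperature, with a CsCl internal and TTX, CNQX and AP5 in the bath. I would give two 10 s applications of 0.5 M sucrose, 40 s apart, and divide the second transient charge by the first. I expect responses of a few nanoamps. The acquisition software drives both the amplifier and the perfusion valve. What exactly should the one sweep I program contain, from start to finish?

You are dividing one charge by another from the same cell, so synapse number and quantal size should largely cancel. The trouble would come from anything the first sucrose application leaves changed, because your model will read that as refilling.

GABA receptors will desensitize, but I expect most to recover during 40 s of washing. Chloride shifts should be modest with a CsCl pipette replenishing the cell, and ordinary rundown should be small over one minute. Vesicles also refill during sucrose, which you can handle by subtracting each response's late plateau. None of these justifies spending your last coverslips on another protocol.

Series resistance is harder to dismiss. At 3 nA, an uncompensated 10 megohms costs 30 mV of your roughly 70 mV driving force. That compresses the larger first response more than the second, inflating recovery. Sucrose also shrinks the cell and can change access between applications. A single test pulse at the start would miss that, and you could not reconstruct it afterward. Each response therefore needs its own measurement.

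I would program one continuous 90 s sweep at −70 mV, sampled at 10 kHz. Begin with baseline, placing a 100 ms, −5 mV step at 7 s. Apply sucrose from 10 to 20 s, then wash until 60 s, repeating the step at 57 s. Apply sucrose again from 60 to 70 s and wash to the end. This gives 40 s of recovery from valve closure. Leave resistance and whole-cell capacitance compensation off, and correct each response offline for lost driving force using its preceding step, before subtracting the plateau and integrating. As your one exclusion rule, reject cells whose access exceeds 10 megohms or changes by more than 20%. I am confident the second step is worth including, and moderately confident in the absolute fraction, since the correction cannot remove voltage errors in distant dendrites.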